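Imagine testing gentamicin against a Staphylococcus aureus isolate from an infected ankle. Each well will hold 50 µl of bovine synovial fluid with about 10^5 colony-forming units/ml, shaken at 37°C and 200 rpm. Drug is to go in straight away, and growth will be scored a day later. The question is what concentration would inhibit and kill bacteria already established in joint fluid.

Each reading reflects the population present when drug arrives. In shaken joint fluid, S. aureus passes from dispersed cells through microscopic aggregates to visible clumps within hours. Immediate dosing misses both later forms, which infected joints can contain.

Writing MIC for the minimum inhibitory concentration gives:

Delayed fluid MIC = broth MIC × fluid factor × delay factor.

For S. aureus in bovine fluid, the fluid factor can be about 4–30, and a six-hour delay typically contributes severalfold. These factors change from lab to lab, so measure yours. That requires broth dosed immediately, fluid dosed immediately and fluid dosed later, all at matched loads.

Since delay determines size, choose it by observation. Watch a pilot hourly, with microscopy at 2, 6 and 9 hours and overnight. If aggregates never form, omit the delayed arms. Otherwise, add 50 µl of double-strength gentamicin in fluid at each size and read after 24 hours.

Killing equals 1 − (survivors per well ÷ count per well at dosing), using fully dispersed samples. Report both sizes unless their MICs and 99.9% killing concentrations coincide.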